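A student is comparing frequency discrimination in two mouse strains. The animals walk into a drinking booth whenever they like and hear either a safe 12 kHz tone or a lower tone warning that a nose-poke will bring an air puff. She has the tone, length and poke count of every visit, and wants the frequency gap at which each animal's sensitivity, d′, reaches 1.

Most people would first score every visit, so why shouldn't she? Fleeting visits are probably not drinking attempts. Treating them as withheld pokes adds false alarms, shrinks d′ and exaggerates the gap needed.

How should she select visits? Before computing d′, she should plot safe-visit lengths and look for a distinct cluster of brief, pokeless stays. If there is one, she excludes everything up to its edge, applying that limit to both tones regardless of poking.

Which threshold should she report? She should give both the original and the filtered value, because some fast exits are true responses to the warning.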